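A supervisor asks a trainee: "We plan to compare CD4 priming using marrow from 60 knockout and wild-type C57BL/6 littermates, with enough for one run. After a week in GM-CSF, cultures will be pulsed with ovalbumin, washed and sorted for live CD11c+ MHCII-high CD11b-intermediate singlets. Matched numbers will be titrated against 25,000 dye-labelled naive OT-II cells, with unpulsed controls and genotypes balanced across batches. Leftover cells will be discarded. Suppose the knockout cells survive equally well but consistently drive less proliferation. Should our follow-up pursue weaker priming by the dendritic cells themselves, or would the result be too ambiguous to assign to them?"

We first need to know which cells reach the wells. GM-CSF marrow cultures contain both dendritic cells and macrophages, and both express CD11c, so a knockout that shifted their proportions could look like a priming defect. However, our MHCII-high, CD11b-intermediate gate selects the dendritic fraction away from the CD11b-high macrophages, and we match numbers after sorting. With equal survival too, a difference in the number of presenting cells is an unlikely explanation.

Now we take the ovalbumin, which often carries endotoxin and so can mature cells as well as supply antigen. The knockout might respond less to that stimulus, or take up less protein. Either would still leave the sorted dendritic cells poorer at priming, so these are mechanisms for the follow-up. Neighbouring macrophages could also have conditioned them during culture. That limits what we can say about where the gene acts, but washing and sorting remove those neighbours, their cytokines and free antigen before the T cells arrive.

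The sort also leaves antibody on the cells, and some anti-MHCII clones block the very I-Ab molecules that OT-II cells recognise. This could lower the response. But both genotypes get the same stain and gate, unbound antibody is washed away, and surface MHCII turns over during coculture. Dendritic cells sorted this way routinely prime OT-II cells, and our supposed result has wild-type cells doing so under identical treatment. Blockade might magnify a difference in peptide display, but is unlikely to create a consistent one.

On the responder side, we use the same naive OT-II input, unpulsed wells reveal antigen-independent division, and titration keeps us from relying on one ratio. Littermates and balanced batches cover background and processing day. Discarding leftovers would hurt if we later had to work out which population we had plated, but the sort has already established that.

The risk of assigning the difference to the wrong cells is small. We should run the experiment as planned and, given that result, pursue weaker priming by these dendritic cells themselves.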